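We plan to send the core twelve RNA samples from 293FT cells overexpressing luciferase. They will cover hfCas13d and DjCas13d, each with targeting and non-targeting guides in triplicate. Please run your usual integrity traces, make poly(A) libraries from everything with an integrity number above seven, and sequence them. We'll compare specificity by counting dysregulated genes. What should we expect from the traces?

An integrity check views a whole RNA population mainly through its ribosomal peaks, and so narrow a window misses damage that falls elsewhere. That may well happen here. DjCas13d can give a spotless trace while hundreds of genes shift, and the cleaner hfCas13d occasionally gives fragments below 28S. Anyone choosing an enzyme from those pictures could choose backwards.

Your comparison, though, comes from the gene counts. The traces only tell us whether the extracts are too degraded for library preparation, and a DjCas13d sample that passes simply goes on to have its changes counted. Expect well-handled samples to qualify, since integrity numbers can stay normal even with those fragments present. Send them on dry ice, and we'll proceed as requested.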